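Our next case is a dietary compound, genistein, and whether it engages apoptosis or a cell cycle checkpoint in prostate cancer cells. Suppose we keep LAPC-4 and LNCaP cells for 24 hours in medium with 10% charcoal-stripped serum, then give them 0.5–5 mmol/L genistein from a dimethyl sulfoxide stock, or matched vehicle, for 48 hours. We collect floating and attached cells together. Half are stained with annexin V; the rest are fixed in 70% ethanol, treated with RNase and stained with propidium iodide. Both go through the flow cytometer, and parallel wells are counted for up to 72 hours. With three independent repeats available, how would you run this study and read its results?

We would lower the doses about a hundredfold before starting, to roughly 5–50 µmol/L, with a few lower points. At 0.5–5 mmol/L, we could not read the results as evidence of a specific apoptotic pathway or checkpoint.

Genistein is poorly soluble in water, so millimolar additions will largely precipitate, leaving cells under crystals in saturated medium. Even a 100 mmol/L stock would bring 5% dimethyl sulfoxide at the top dose, enough to injure the vehicle controls too. Dietary exposure gives plasma levels of a few micromolar at most.

Might simple damage then pass for regulated death? It easily could. Annexin V enters ruptured cells and binds phosphatidylserine from inside, so on its own it cannot distinguish necrosis from apoptosis. Our propidium iodide cannot help, because ethanol has already made every cell in that sample permeable. Debris would swell the sub-G1 region, selective loss would distort the phase fractions, and falling counts would fit any kind of toxicity.

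In the revised study, we hold solvent at 0.1%, add a membrane-impermeant dye to the unfixed annexin sample, and include a 24-hour harvest. We compare each dose with vehicle across the three repeats. A rise in annexin-positive cells that still exclude dye, supported by caspase activation, indicates apoptosis. Accumulation of single cells in G1 or G2/M, with slower growth and intact membranes, indicates arrest.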